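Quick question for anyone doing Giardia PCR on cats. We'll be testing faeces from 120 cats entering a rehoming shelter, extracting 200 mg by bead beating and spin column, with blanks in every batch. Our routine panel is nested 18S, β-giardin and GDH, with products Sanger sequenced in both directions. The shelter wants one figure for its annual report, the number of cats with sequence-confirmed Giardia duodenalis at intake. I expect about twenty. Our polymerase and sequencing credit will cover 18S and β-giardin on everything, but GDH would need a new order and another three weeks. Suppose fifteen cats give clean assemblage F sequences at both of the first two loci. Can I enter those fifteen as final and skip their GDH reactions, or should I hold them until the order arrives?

We are counting cats with sequence-confirmed Giardia duodenalis, so let's ask whether any GDH result could remove one of these fifteen. A negative would not, because GDH is a single-copy target that often fails to amplify from true positives. Another assemblage F sequence would simply agree. A different assemblage would suggest a mixed infection, which would matter for a study of zoonotic risk, but that cat would still count once.

Could the existing results be misleading us? The short 18S fragment has limited power to separate assemblages, and its primers can amplify other organisms. But we have read the products in both directions, and β-giardin independently gives the same identification. Assemblage F is sometimes called Giardia cati, but it belongs to the G. duodenalis complex as conventionally reported.

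Contamination deserves a thought with nested PCR, especially when fifteen results match. However, F is the cat-adapted assemblage, so it is what we would expect, and fifteen is close to your anticipated twenty. Amplicon carryover would have to affect two separate targets in the same samples while sparing the blanks, assuming those are clean as they must be for any accepted batch. If an extract itself had been contaminated, GDH would be testing that same DNA, so waiting would not protect us. Nor would a third locus tell us whether a cat was ill or merely shedding, and the shelter's figure makes no claim about that.

Finally, we should separate these cats from the shelter's total. Among the other 105, a clean sequence at just one locus could add a cat, and GDH might occasionally detect one that both other assays missed. That can only increase the count, and it gives us no reason to retest cats already confirmed.

We can be very confident in these fifteen. Enter them as final and skip their GDH reactions.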